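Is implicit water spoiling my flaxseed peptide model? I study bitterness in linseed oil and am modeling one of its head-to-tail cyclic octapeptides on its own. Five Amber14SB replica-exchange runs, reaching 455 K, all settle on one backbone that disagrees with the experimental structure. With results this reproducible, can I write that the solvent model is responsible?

Not yet. All five runs may be caught behind one barrier, since adjacent ψ angles in a ring can have to flip simultaneously, and 455 K may be insufficient. Check whether the mismatched torsions cross in both directions. Then raise only the ceiling temperature. If that backbone loses population at 300 K, suspect trapping. Also try simulated tempering and Amber96 ψ parameters, one at a time. Fault the model only if the backbone prevails despite reversible crossings. For prediction, pool different protocols equally, because their mistakes tend to differ while the native shape recurs.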